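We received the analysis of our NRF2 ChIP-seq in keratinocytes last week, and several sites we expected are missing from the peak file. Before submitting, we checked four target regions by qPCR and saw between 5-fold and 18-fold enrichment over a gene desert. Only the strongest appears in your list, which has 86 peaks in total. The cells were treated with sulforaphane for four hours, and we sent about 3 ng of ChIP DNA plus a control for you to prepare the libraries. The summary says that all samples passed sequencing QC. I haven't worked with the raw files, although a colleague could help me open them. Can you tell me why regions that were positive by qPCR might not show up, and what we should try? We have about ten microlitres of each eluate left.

The likeliest explanation is that the libraries captured too little signal for weaker sites to pass our peak threshold. With only 86 peaks, absence from the list is not evidence against binding, and sequencing QC does not establish good enrichment. Low DNA inputs can give many duplicate reads and few distinct fragments. Overly strict analysis or an unsuitable control could also hide sites, while comparison with a gene desert alone can overstate qPCR enrichment.

Please keep the eluates frozen, and send us the four primer pairs, their genome build and whether the control was input or IgG. We should first check duplication, usable read counts and sample assignments, then inspect those regions. Your colleague can also view the ChIP and control tracks in IGV, using NQO1 and HMOX1 as landmarks.

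Clear but uncalled peaks would call for reanalysis. If the ChIP has roughly ten or more times the control's reads, we would also test random subsets near the control's depth, since that imbalance may hide peaks when sites are few. Sparse coverage with little duplication would justify deeper sequencing, whereas heavy duplication would need a new library. If the tracks are flat, run your qPCR on diluted library and a microlitre of eluate, relative to input. Enrichment only in the eluate points to library preparation.

If both are weak, repeat the ChIP, pooling two or three IPs, including untreated cells and confirming NRF2 induction by western.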